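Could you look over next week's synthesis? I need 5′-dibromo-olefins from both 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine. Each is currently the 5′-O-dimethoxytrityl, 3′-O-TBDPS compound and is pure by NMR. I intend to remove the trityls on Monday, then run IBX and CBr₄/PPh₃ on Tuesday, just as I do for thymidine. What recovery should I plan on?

As written, plan on very little. Both uridines tend to give a highly polar dead end when the base is unprotected, even though thymidine behaves well. Reaction between uracil and the aldehyde is the suspected cause, though it is unconfirmed.

Spend Monday benzoylating N3, leaving the trityls in place to prevent ester formation. Each compound needs 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine, at room temperature for 3–4 hours, followed by workup.

On Tuesday, expose the hydroxyls with 3% trichloroacetic acid in dichloromethane plus 3 equivalents of triethylsilane for one hour. After a bicarbonate wash and a column, make sure the imide NH is missing and the benzoyl carbonyl appears around 168–170 ppm.

On Wednesday, take a small portion of each through your oxidation and olefination, using the aldehydes crude. Those two reactions should return about half, making the overall recovery roughly a third. Should polar material dominate, look for benzoyl loss, since longer or hotter reactions will not rescue it.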